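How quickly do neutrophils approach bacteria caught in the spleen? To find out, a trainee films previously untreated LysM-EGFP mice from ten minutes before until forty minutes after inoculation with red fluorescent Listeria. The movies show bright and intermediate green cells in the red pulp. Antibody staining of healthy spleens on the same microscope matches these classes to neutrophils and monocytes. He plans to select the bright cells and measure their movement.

Use the usual brightness threshold and track the bright cells as neutrophils.

**1. When would that threshold fail, and does this experiment qualify?**

It fails in established splenic Listeria infection, as at foci one to two days after inoculation. EGFP follows lysozyme promoter activity, which can vary with activation and maturity, and by that stage neutrophils and inflammatory monocytes largely overlap in brightness. Cells identified only by green fluorescence must then be pooled as myelomonocytic. These movies end at forty minutes, well inside the first two hours, during which the resting distinction is used. His healthy-spleen staining is therefore a suitable reference.

**2. How should he carry out the analysis?**

He should first confirm that laser power and detector gain stayed constant, then subtract background and choose a depth range in which cells are evenly illuminated. Next, he should outline the green cells in the frames before inoculation and plot their mean intensities. The threshold belongs in the valley between the intermediate and bright peaks, consistent with his antibody reference.

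He can then apply that threshold throughout the movie, link the bright cells into tracks, and inspect the tracks for swaps between neighbors. For each track, speed is path length divided by elapsed time. The rate of approach is the decrease in distance to the bacterium divided by elapsed time. Finally, he should summarize these values for each mouse and compare speeds with the same animal's baseline.

**3. How should he describe the result?**

He can report it as neutrophil movement during the first forty minutes after inoculation. His methods should state that neutrophils were identified as EGFP-high cells and that this assignment was checked by antibody staining in healthy spleen. There is no reason to pool the two green populations or add a depletion experiment to interpret these recordings.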